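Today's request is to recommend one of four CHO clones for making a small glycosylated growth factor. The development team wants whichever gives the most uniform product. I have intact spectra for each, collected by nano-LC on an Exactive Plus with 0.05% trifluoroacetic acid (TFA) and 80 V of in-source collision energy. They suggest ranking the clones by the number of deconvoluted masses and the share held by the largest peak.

That ranking assumes each mass is a different product. TFA adducts could inflate the count while pushing real minor glycoforms below detection, so I could choose the wrong clone. The source setting is no protection, since even 100 V can leave these adducts intact.

I will first look for satellites one, two and three steps of 113.993 Da above the main masses. If they are there, I need new runs with All Ion Fragmentation (AIF) at 10 eV. Despite the smaller number, this acts in the collision cell and can remove around nine tenths of the adducts.

Diluting TFA or mixing it with difluoroacetic acid will not solve this. Complete replacement with 0.05% difluoroacetic acid, alongside AIF, should leave almost none, provided I can accept poorer separation.

This behavior is not established for many proteins, so I will run one clone with and without AIF, checking that satellites shrink without extra sialic acid loss at 291.095 Da. Then I will rank the clones using only clean, non-overlapping isotope patterns above one fixed threshold in three injections.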